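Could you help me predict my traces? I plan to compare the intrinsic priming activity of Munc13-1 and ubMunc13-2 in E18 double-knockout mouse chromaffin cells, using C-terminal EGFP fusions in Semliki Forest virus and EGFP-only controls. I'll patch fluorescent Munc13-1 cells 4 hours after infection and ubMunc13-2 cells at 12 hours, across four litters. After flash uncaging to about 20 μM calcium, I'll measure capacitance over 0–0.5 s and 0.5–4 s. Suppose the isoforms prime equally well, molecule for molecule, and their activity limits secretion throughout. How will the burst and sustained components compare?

If the isoforms prime equally well per molecule and priming limits secretion, your traces will report how much protein each cell contains. That makes the recording times important. Semliki Forest virus drives strong expression that builds over hours. At 4 hours, a protein as large as Munc13-1–EGFP has had only a short period to accumulate, whereas ubMunc13-2 gets three times as long, and proportionally more once the initial lag is subtracted. A rough expectation is severalfold more ubMunc13-2. Choosing fluorescent cells sets a detection threshold but does not match the amounts. Saturation of priming could hide that difference, but your premise excludes it.

Longer infection also suppresses host protein synthesis and can compromise cells, which would work in the opposite direction. It would have to cut secretion severalfold to cancel the expression advantage, which is unlikely in healthy, patchable cells at 12 hours. EGFP controls at both times will show its size, although they cannot correct for Munc13 dose.

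Expect the ubMunc13-2 cells to show both a larger burst over 0–0.5 s, reflecting more vesicles primed before the flash, and a steeper sustained rise over 0.5–4 s, reflecting faster ongoing priming. Both isoforms should exceed EGFP alone, and burst time constants should be broadly similar at matched calcium. The exact ratio depends on expression, but the traces will probably make ubMunc13-2 look intrinsically stronger even though it is not.

To compare intrinsic activity, measure each cell's background-subtracted EGFP fluorescence with fixed settings before patching, and plot both components against it. Record at the same time after infection if you can, or adjust the times until the fluorescence ranges overlap. Under your assumption, the two isoforms should then fall on the same curves.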